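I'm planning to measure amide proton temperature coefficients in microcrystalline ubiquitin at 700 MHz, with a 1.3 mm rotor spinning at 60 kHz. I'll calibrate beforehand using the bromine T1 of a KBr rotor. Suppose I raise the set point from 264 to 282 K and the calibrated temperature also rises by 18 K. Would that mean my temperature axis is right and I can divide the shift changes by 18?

No, following the set points doesn't validate it. In a setup like yours, T1 can match the set-point span while the KBr chemical shift gives only about two-thirds of it. Dividing by 12 would make your coefficients half again as large. The absolute readings can also differ by about 10 K. Labs get different results here, so test your probe.

Anchor the shift at a known temperature independently of T1. Record both back to back at three equilibrated set points, at slow spinning and at 60 kHz, and repeat the first point to catch drift. Keep your calibration if the temperatures and the spans each agree closely enough.

Otherwise, recheck referencing and T1 fits, then run neat methanol with the same probe, set points, spinning and gas flow. Its temperature in kelvin is 409.0 − 36.54Δ − 21.85Δ², with Δ the hydroxyl–methyl separation in ppm. Provisionally divide by the span that methanol supports, and state the disagreement. If no two agree, give the range of coefficients across all three scales.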